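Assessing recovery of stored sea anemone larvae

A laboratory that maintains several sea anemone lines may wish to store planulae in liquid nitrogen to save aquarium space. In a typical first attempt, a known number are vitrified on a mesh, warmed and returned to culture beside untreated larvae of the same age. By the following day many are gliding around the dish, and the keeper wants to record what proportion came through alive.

A count measures survival only if each body represents one starting animal. Coral larvae can apparently crack during vitrification and warming, leaving pieces with ordinary shape and movement. Counts may then exaggerate recovery, in whole-larva equivalents, by a factor of two or three. The evidence is limited even in corals, so for anemones this is a possibility to be checked by measurement.

At 24 hours, count the planulae that move directionally and match the controls in shape. Ciliary beating alone does not qualify. Next, photograph an unbiased sample of about 100 from each group at a calibrated magnification. Estimate volume as V = (4/3)πb²c, taking b as half the length and c as half the width. This geometry may not suit every species, but the ratio between groups remains useful when their proportions are alike.

Matching volume distributions support reading swimmers divided by starting number as survival. A marked shift downward suggests fragmentation, particularly if planulae exposed only to cryoprotectant remain full-sized. In that case, record the fraction as swimmer yield, together with the ratio of median volumes.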